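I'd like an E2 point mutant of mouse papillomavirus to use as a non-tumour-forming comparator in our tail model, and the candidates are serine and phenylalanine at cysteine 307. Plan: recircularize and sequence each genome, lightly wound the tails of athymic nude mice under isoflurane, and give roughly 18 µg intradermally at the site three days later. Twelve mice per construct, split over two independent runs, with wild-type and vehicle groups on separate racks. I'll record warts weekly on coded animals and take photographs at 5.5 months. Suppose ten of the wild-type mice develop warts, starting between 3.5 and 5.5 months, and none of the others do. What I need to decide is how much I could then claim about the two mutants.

Our readout responds to visible epithelial overgrowth. A genome that never established and one that persists silently would both leave a smooth tail, so we cannot tell those apart. For a non-tumour-forming comparator, though, overgrowth is the property we care about.

Could competent mutants have given us zero through failed delivery? Wild type worked in ten of twelve mice with the same procedure, and zero of twelve against that gives a Fisher p of about 0.0001. We would need a failure specific to both mutant preparations across both runs. Sequencing deals with stray mutations, and provided the preparations show comparable circular DNA, that explanation is unlikely.

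Could the mutants simply be slow? Wild-type warts were still appearing at 5.5 months, so a delay of two months or more could hide them all. That would itself be a substantial defect, but it means our claim needs its time limit.

We can therefore say that neither C307S nor C307F produced visible warts through 5.5 months in nude mouse tails, under conditions where wild type did so in 83%. Either is a reasonable comparator over that period, and these data do not rank them. Zero of twelve puts the one-sided 95% upper limit on each mutant's incidence at about 22%. We cannot claim absence of infection or name the failed function, particularly as the E8^E2 repressor shares this domain. If the comparator must also be free of virus or microscopic lesions, we should check the sites for viral DNA, transcripts and histology at the endpoint.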